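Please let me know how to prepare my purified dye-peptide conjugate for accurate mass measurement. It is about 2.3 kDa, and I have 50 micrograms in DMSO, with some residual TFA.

Desalt a small aliquot and submit it at 1 to 5 µM in 50:50 water/acetonitrile with 0.1% formic acid for high-resolution electrospray. You have about 22 nmol, so 2 µg is plenty.

- Dilute the aliquot with aqueous 0.1% formic acid to below 5% DMSO and load it onto a wetted, equilibrated C18 tip.
- Wash three times with 0.1% formic acid to remove DMSO and TFA, which can suppress the signal.
- Elute in 10 µL of 70% acetonitrile with formic acid, dilute to 200 µL in a low-bind tube, and protect from light.

For LC-MS, simply dilute in 10 to 20% acetonitrile and divert the solvent front. Give the facility the full formula, noting any permanent dye charge, and expect 2+ and 3+ ions near m/z 1151 and 768. Compare monoisotopic masses, aiming for within 5 ppm.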